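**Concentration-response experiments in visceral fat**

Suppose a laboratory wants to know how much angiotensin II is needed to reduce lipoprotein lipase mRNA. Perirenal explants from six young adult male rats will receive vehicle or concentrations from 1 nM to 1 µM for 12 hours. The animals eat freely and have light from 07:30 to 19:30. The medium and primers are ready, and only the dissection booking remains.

The customary approach is to keep donors fed and dissect in the morning, but feeding alone does not make this fat responsive. Suppression follows the abundance of phospholipase C β4, which is plentiful in the second half of the light period. Tissue removed near lights-on may therefore give a flat curve at every dose, and mid-morning remains uncharacterized. Count six hours from lights-on and book 13:30, with food present to the end. As the best hour is not firmly established, first compare the top dose in fat taken at 07:30 and 13:30.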